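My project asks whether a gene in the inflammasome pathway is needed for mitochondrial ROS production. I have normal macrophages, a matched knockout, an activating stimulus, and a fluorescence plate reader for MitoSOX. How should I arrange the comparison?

Test each genotype, resting and activated, both with and without 5 mM glycine. If the knockout escapes pyroptosis, only normal wells lose cells, which can disguise their higher ROS. Glycine blocks that rupture while preserving gasdermin D pore activity. Start it one hour ahead of the stimulus and include it in every subsequent buffer. Evidence across triggers is thin, so confirm that it equalizes lactate dehydrogenase release, shortening stimulation if necessary. Divide blank-subtracted readings by their corresponding resting controls. A stronger normal response revealed by glycine points to a difference that cell loss had hidden.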